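Glance at yeast whose sphingolipid synthesis is blocked, see α-synuclein collecting in spots while a soluble protein stays spread out, and you might declare specific aggregation. But tether a harmless fluorescent protein to the same membrane and it forms spots as well. A control that escapes the general burden makes an ordinary response look special, however often you repeat it.

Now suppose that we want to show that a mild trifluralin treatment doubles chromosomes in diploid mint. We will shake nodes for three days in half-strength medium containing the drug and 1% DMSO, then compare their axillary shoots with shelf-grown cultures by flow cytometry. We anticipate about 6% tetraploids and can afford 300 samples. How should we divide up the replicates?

Before dividing anything, ask whether the comparison group carries the same burden. Our shelf cultures are the soluble protein, untouched by solvent or shaker. If that handling doubles chromosomes, more replicates will just give us a more precise overestimate of the drug's effect.

And it may. Diploid nodes of one shrub species can yield tetraploids and mixoploids after shaking with solvent alone, possibly from stress. Whether mint does needs checking, because such a background could explain our entire 6%.

So spend about 20 samples checking the stock, and split the rest equally between treated nodes and nodes given identical DMSO, shaking and subcultures without trifluralin. Record survival, and measure one shoot per explant. No polyploids among 140 controls would put the background below roughly 3/140, or 2%. Whatever you find, credit the drug only with a yield significantly above that control's.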